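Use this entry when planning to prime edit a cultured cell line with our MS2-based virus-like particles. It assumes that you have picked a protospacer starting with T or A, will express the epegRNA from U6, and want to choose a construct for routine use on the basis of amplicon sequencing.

Most people would first add a 5′ G, which usually mismatches and at some targets reduces editing roughly three- to fivefold.

1. Clone the native 20-base spacer, checking that nothing adds a G, to avoid that loss.
2. Build first-base-to-G and extra-G versions too, because targets differ.
3. Prepare particles identically, so the comparison is fair.
4. Sequence replicated, volume-matched doses at 72 hours, scoring correct, indel-free reads below saturation, where differences show.
5. Keep the better 20-base design unless the extra G wins beyond replicate scatter.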